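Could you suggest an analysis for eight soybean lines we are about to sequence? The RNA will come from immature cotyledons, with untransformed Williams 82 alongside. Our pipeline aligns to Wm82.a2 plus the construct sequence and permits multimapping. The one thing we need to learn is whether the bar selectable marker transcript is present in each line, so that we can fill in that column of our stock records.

Run your pipeline as it stands and look at the reads on bar. With this tissue and these settings, ribosomal DNA segments annotated as genes can swell a differential expression list, which matters when you total the hits or divide them by function. You are asking only about the presence of one transcript that is not rRNA, so those models have no bearing on your answer. Check that reads cover the marker's coding region, using Williams 82 as the background, and record bar as present wherever coverage clearly exceeds it.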